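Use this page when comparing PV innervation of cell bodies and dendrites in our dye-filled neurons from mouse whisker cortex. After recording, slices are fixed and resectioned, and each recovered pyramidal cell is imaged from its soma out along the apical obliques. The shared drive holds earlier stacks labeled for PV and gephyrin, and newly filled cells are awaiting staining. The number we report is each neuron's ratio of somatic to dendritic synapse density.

1. Label new cells for PV, VGAT and GABA-A α1. Gephyrin-based scoring understates our ratio, because it misses about 10% of dendritic PV synapses and two to three times that proportion of somatic ones.
2. Count touching PV boutons that contain VGAT and face α1 on the filled cell, starting with a 3D edge gap of at most 0.15 µm. Contact by itself includes bystanders.
3. Never exclude a bouton for missing gephyrin, since that restores the bias. Mark ratios from the earlier stacks as gephyrin-dependent.
4. Threshold against background and try neighboring settings, because faint puncta drop out easily.
5. Rescore with α1 shifted out of register to estimate chance pairings.
6. Determine somatic and dendritic detection rates separately from independently verified synapses, preferably using electron microscopy. The coverage of α1 is unproven, and the figures in step 1 are too tentative to borrow.
7. Compute (count − chance pairings)/detection rate for each compartment before forming densities, so that unequal losses do not carry through.
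8. Report each cell's total and α1-confirmed contacts by compartment, because disagreement can expose uneven labeling.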